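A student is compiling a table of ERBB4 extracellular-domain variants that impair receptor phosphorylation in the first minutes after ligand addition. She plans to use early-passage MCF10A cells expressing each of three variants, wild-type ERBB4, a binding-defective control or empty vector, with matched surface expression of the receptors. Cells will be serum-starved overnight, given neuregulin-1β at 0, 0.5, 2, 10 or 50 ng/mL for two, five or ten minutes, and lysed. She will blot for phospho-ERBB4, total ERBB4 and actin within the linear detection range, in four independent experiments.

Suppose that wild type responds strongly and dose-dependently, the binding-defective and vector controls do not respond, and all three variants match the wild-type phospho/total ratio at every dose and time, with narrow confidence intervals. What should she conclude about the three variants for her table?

A result showing no difference is informative when the experiment could have revealed one. Here wild type responds strongly while the binding-defective receptor does not, so the assay can detect a loss of function. The silent vector control also makes it very unlikely that the band comes from the cells' own ERBB receptors.

Could a partial defect be hidden? Abundant ligand can mask weaker binding, and a late measurement can miss a slow start. However, the variants match wild type across a range in which the response depends on dose, and they do so as early as two minutes. Linear detection rules out saturated bands, and narrow intervals from four independent experiments leave room for only small differences.

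We should also consider what goes into the ratio. A lysate contains both surface receptors and internal ones that never meet the ligand, so a variant with poor delivery to the membrane could appear to signal badly. Conversely, extra surface receptor could compensate for weak activation. Matched surface expression answers both concerns. Selective degradation or cleavage of activated receptors could also change what remains in the band, but it would have to offset a defect almost exactly at every dose and time, which is implausible.

Finally, MCF10A cells contain partners such as ERBB2 that can contribute to ERBB4 phosphorylation. These are available to wild type and variants alike, and are part of the setting in which she has chosen to measure the response. The variants might behave differently with another ligand, in another cell type or over several hours, but her table concerns early phosphorylation, which she has measured directly.

She can therefore conclude with good confidence that none of the three variants impairs early ligand-induced phosphorylation under these conditions. She should record each as indistinguishable from wild type in MCF10A cells given 0.5 to 50 ng/mL neuregulin-1β for two to ten minutes, and leave them off the list of impairing variants. No further experiment is needed for that entry.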